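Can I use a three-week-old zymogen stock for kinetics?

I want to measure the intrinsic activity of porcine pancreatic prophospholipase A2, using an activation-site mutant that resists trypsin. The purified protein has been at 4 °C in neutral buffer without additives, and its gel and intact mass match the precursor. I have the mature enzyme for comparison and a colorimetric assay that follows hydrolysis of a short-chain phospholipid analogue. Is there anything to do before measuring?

You can use the stock as it is. Storage needs special handling when a zymogen's active form can activate its own precursor. Urokinase appears to do this even with a plasmin-resistant activation site, which is why it is kept with benzamidine and separated from the inhibitor just before an assay.

Your enzyme hydrolyzes phospholipids. It cannot cut the peptide bond that releases its propeptide, so a trace of mature enzyme has no way to generate more. A storage inhibitor and a daily size exclusion run would cost time and protein for no benefit. A contaminating protease is a separate matter, and your gel and mass give no sign of one.

Measure the protein concentration, then collect replicate initial rates for precursor and mature enzyme with the same buffer, calcium concentration, temperature and substrate concentration. Stay below the substrate's critical micelle concentration if you want to compare activity on monomers. Subtract the enzyme-free blank, divide each rate by its enzyme concentration, and report the ratio with its uncertainty.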